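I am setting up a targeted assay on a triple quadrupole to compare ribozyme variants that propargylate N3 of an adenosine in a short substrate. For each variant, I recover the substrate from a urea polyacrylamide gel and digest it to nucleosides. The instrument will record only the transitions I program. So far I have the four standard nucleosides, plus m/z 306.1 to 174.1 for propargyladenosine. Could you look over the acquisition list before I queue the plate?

Add a channel for precursor m/z 296.13 and make it your main product channel. As written, the assay could make every variant look inactive. Water opens the N3-propargylated ring to a formamide, which then deformylates, and conversion to the aminoimidazole appears essentially complete in gel-purified RNA. That nucleoside is 9.98 Da lighter than the one you programmed. Adding only the formamide, at 324.13, would still miss it.

Before queuing the plate, run one active ribozyme's digest and an unmodified control in positive-mode full scan. Extract 296.13, 324.13 and 306.12, then choose transitions from the product ion spectra you actually obtain. Set the retention window from the ion signal, because the product seems to absorb weakly at 260 nm and may overlap guanosine.

Check that same preparation before digestion, too. Expect +38 Da when crude, +28 Da after the gel, and a gel shift after copper-catalysed reaction with biotin azide.

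Keep all three channels and process every variant identically, since the conversion rate and the step that drives it have not been established.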